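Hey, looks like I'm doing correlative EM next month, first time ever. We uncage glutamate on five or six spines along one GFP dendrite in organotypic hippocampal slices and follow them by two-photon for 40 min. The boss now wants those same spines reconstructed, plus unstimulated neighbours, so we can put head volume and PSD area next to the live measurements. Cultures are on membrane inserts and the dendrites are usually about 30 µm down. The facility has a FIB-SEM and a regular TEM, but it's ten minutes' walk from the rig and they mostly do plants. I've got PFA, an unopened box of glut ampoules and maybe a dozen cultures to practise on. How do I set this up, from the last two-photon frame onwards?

I'd fix at the rig, burn laser marks around the dendrite (near-infrared branding), and use FIB-SEM. Once the tissue is fixed, the walk is harmless.

- After a final stack, immediately immerse the slice on its membrane in fresh 2% PFA and 2.5% EM-grade glutaraldehyde in 0.1 M phosphate buffer. Use a capped vial filled in the hood. Allow an hour at room temperature, then refrigerate overnight.
- Rinse, notch the membrane for orientation and relocate the dendrite. Glutaraldehyde adds autofluorescence, so take overview maps before uncaging. If GFP gets lost, use 4% PFA with 0.5% glutaraldehyde until branded.
- Brand an asymmetric box 5 to 10 µm clear of the spines, add larger surface marks and reimage.
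- Request reduced osmium, thiocarbohydrazide, osmium, uranyl acetate and lead aspartate, then flat embedding in Durcupan. Supply the protocol, since plant schedules differ.
- Trim close to the marks and image at about 5 nm pixels with 10 to 20 nm steps. Serial TEM at 50 nm is your fallback.

Spend four cultures on fixation and branding, four on complete trial runs, and keep four spare. Processing can shrink heads while sparing PSDs, so avoid a shared correction factor and compare stimulated spines with their neighbours, traced blind. Not every preparation shows this, so check EM head volumes against live estimates in your trial runs. Ask for a quick TEM check of the first block before committing FIB time.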